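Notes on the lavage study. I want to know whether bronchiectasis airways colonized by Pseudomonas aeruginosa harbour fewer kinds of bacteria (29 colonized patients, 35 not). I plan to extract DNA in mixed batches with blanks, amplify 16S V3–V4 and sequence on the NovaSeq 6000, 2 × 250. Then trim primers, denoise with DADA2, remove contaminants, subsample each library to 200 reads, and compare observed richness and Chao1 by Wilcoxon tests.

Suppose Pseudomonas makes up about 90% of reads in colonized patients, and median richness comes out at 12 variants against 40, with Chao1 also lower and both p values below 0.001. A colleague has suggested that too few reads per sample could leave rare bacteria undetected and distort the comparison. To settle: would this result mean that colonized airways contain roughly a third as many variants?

At 200 reads, 90% Pseudomonas leaves only about 20 reads for everything else, against up to 200 in uncolonized patients. Twenty reads cannot reveal 40 variants, and finding about 11 among them is quite compatible with an equally rich background community. My colleague is right. Chao1 cannot rescue so few counts, and small p values only show that the difference is consistent.

So no, this would show dominance without establishing a threefold loss of variants. I will keep tens of thousands of reads per library, check that rarefaction curves level off, and also compare richness at equal non-Pseudomonas depth. Any real difference could be much smaller, or absent.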